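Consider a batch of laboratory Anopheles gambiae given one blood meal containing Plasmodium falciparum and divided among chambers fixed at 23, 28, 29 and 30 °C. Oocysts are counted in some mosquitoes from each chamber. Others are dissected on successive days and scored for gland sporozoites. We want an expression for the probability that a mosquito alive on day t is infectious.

Most people would first multiply oocyst prevalence, O, by a completion curve. That assumes every established infection eventually succeeds. This nearly holds at moderate temperatures, but fails above 28 °C, with roughly six in seven never reaching the glands at 30 °C.

A gland-positive mosquito must have acquired oocysts, belonged to the fraction C whose infections succeed, and completed development. Multiplying these conditional probabilities gives p(t) = O × C × F(t). Because C is conditional on oocysts, early losses count only once.

If each of n oocysts independently finishes by day t with gamma cumulative probability G(t), at least one finishes with probability 1 − (1 − G(t))^n. Averaging over zero-truncated negative binomial loads, with mean parameter μ and dispersion k, gives F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k].

F approaches one whatever the speed, so the plateau is O × C. Fit oocyst counts and binomial gland results jointly, letting C vary by temperature. Evidence at 30 °C is limited, so check C against your own plateau divided by O.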